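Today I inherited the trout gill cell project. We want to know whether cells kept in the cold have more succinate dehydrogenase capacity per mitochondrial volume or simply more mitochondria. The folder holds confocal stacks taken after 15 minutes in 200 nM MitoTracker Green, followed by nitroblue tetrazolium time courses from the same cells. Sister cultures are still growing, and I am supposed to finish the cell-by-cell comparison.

I could just divide rates by volume densities, but the staining came first. That exposure can depress maximal enzyme activity even after extensive washing and with an artificial electron carrier present. These rates are probably low, and I have no correction factor.

The evidence is narrow and comes from human cells, so I need to check trout myself. I'll assay stained and unstained sisters from both growth temperatures to get native capacity and the bias in each.

For paired measurements, I'll express matrix-targeted GFP, which appears to spare activity, and confirm that with 20–30 labelled, imaged cells against as many unlabelled ones. I'll deconvolve and threshold 0.5 µm slices, then follow those cells at 570 nm. After subtracting the succinate-free slope, I'll divide optical density change per minute by (26,478 M⁻¹ cm⁻¹ × verified path length in cm), then by mitochondrial volume fraction.

I won't pool old and new volumes, since GFP can read higher than MitoTracker. If expression fails, I'll stain separate dishes for volume and settle for population averages.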